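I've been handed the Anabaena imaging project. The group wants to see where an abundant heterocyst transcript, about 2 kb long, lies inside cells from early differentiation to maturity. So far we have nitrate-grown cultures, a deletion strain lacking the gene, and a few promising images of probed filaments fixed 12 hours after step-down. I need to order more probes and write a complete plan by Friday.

Heterocysts can lose their FISH signal and then regain it as they age. I should expect dependable labeling up to roughly 20 hours, a blank near 24, and labeled mature cells near 48. The likely reason is that the new envelope resists permeabilization and later loosens, although that is an inference. If I stopped at the first blank, I could wrongly decide that expression had ended or that mature cells were unreachable.

The calendar therefore matters most. I'll collect at 8, 14, 20, 24, 36 and 48 hours, whatever the earlier slides show. Those expectations come from a single strain and protocol, so I may need further intermediate points.

I'll order 48 TAMRA probes, each 20 nucleotides long. Before hybridization, formaldehyde-fixed filaments will get 70% ethanol for an hour on the bench, 3–5 hours at 4°C, and a final hour on the bench. I'll use 561 nm excitation, with detection at 565–580 nm for probe and 660–700 nm for pigment.

Next comes staging, with the probe channel hidden. Low pigment identifies proheterocysts, and a thick brightfield envelope in addition identifies mature cells. That stops me from dismissing bright late cells as a fresh generation. I'll tabulate the fraction labeled for each class and harvest.

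For vegetative cells, corrected signal = probe channel − k × pigment channel, with k being the probe-to-pigment ratio in unprobed vegetative cells. That ratio shifts unpredictably in heterocysts, so I'll compare those with unprobed heterocysts of the same stage and keep intensities semiquantitative.

I must confirm that our deletion removes the probed region, since a downstream insertion could leave the signal intact. Dim heterocysts will need a ribosomal RNA probe for access and a separate transcript measurement before I claim lower expression. Finally, I'll note that late positives might represent only the older part of the mature population.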